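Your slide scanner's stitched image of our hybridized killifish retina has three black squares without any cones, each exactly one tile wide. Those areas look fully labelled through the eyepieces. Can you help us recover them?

Yes, they should be recoverable. Gaps exactly one tile wide, over tissue that looks normal, mean those tiles were skipped or lost during scanning or stitching, so there is no need to repeat the hybridization.

Keep a copy of the original scan, then inspect the raw tiles at those three positions:

- If they were never captured, automatic tissue detection probably skipped them. Draw the scan area manually around the whole retina, turn off skipping of empty tiles and rescan.
- If they show cones, the fault is in stitching, export or display. Restitch using stage coordinates and export again, or try Fiji's Grid/Collection stitching.
- If they are black, blurred or unreadable, capture, focusing or saving failed. Add manual focus points on the cone layer and rescan with about 10% overlap, saving to a local drive with plenty of space.

If your scan didn't retain raw tiles, go straight to rescanning with a manual area and focus points. Should gaps persist, photograph those fields on another microscope, including some surrounding tissue, and align them at the same scale. Send us the scan log, software version and tile positions so we can investigate.

Meanwhile, keep the slide cool and dark, and treat the squares as missing data, because zeros would put false troughs in a density map.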